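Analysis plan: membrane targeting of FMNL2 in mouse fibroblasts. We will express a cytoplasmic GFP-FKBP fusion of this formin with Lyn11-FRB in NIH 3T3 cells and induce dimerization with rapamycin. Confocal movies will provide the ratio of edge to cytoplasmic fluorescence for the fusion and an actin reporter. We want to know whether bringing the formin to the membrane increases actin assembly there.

Before scoring actin, we will test 1 µM rapamycin alone in cells also expressing free FKBP in another color. In HeLa cells, intact actin largely prevents recruitment of the formin DAAM1, and a similar failure here would resemble inactivity.

If enough FMNL2 relocates, we will keep rapamycin alone. If neither protein moves, we will troubleshoot the drug or anchor. If only free FKBP moves, we will try adding 500 nM latrunculin A. Continued failure will mean examining tag access and other tethers. Relocation will mean adopting both drugs and scoring actin after washout into rapamycin-containing medium.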